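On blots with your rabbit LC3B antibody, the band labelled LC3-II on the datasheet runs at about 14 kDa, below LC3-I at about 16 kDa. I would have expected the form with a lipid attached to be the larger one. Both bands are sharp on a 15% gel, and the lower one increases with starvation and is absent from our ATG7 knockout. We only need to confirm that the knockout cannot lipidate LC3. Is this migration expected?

Yes, that migration is expected. LC3-II is slightly heavier than LC3-I because it carries phosphatidylethanolamine, but the lipid makes it more hydrophobic and it runs faster on SDS-PAGE, probably because it binds more SDS. The 14 and 16 kDa figures are apparent sizes on the gel.

Your results support that assignment. The lower band rises with starvation and disappears without ATG7, the enzyme that activates LC3 for lipidation. LC3-I should remain in the knockout and is often stronger there.

For a convincing figure, run parental and knockout cells side by side, untreated and starved for two hours with 100 nM bafilomycin A1. Blocking lysosomal degradation makes LC3-II accumulate, so even a little residual lipidation should show. If you don't have bafilomycin, 50 µM chloroquine works too. You should see a strong lower band in the treated parental cells and none in the knockout, even on a long exposure.

Keep your 15% gel, include a loading control, and use freshly prepared lysates with 0.2 µm PVDF, which retains this small protein well.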